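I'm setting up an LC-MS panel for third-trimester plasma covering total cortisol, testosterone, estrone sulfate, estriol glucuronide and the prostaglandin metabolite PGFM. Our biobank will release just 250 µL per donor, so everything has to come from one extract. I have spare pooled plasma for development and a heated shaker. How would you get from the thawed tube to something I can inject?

Give the plasma, with internal standards added, 15 minutes of shaking at 37 °C with 5 µL each of proteinase K (20 mg/mL) and CaCl2 (0.25 M). This improves recovery, probably by freeing hormones that direct precipitation would discard with their carriers. The customary phosphoric acid treatment can worsen losses.

Next, precipitate with 125 µL of 0.1 M ZnSO4 and 250 µL of cold methanol. Spin, dilute the supernatant to 25% methanol, and extract on HLB. As the benefit isn't widely replicated, test your pool against an undigested control.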